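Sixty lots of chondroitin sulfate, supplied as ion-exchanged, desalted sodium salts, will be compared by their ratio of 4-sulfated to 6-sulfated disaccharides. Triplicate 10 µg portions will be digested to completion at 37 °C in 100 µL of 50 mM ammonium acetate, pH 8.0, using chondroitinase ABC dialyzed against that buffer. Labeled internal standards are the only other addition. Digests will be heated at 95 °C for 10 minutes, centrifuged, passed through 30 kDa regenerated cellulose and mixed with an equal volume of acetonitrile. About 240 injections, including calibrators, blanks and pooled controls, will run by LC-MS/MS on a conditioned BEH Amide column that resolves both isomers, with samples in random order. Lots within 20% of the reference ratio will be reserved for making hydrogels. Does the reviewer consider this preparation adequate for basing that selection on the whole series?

Over 240 injections, anything nonvolatile in the digests has time to foul the source or shift retention on an amide column, so I care about what reaches the vial. Ammonium acetate is volatile, the lots are desalted, and dialysis removes the enzyme's storage salts. The sodium counterions remain, but 10 µg is about 20 nmol of disaccharide carrying roughly 40 nmol of sodium. That is 0.4 mM in the digest against 50 mM ammonium, and it is similar for every lot. Heating, centrifugation and filtration remove the enzyme. I see little that could make late injections much worse than early ones.

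The ratio would still mislead if preparation favored one isomer. Partial digestion could do that, but these digests go to completion, and chondroitinase ABC releases both forms. The products have the same mass and charge, are very soluble, and are about sixty times smaller than the filter cutoff, so selective retention on regenerated cellulose is implausible. Ten minutes of heating near neutral pH should cause little degradation, and a loss common to both isomers cancels in the ratio.

At the instrument, 50% acetonitrile is a stronger solvent than the usual starting mobile phase and can broaden peaks if the injection is large. With about 50 µg of digest per milliliter, however, there is ample signal for small injections, and the column resolves the pair. Calibrators handle the isomers' different responses, while labeled standards track suppression. Random order keeps any residual drift from following particular lots, and the blanks and pooled controls will reveal carryover or deterioration across the series.

I would expect analytical variation of a few percent, comfortably inside a 20% window, although the triplicates and pooled controls will supply the actual figure. A lot sitting almost on the boundary could fall either way, as with any cutoff. An extra cleanup would add work and another opportunity for unequal recovery, with no evident contaminant to remove. I consider the preparation adequate and would run all sixty lots as written.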